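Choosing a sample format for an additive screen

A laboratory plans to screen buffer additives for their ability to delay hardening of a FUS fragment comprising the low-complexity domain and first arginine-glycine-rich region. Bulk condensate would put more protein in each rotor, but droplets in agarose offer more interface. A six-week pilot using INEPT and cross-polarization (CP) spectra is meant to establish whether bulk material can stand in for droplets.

Judge the formats on each signal separately. A CP-to-INEPT ratio seems convenient, but it can fall without any solid being lost. In both formats, this fragment gives a solid signal within hours of packing and spinning, followed over weeks by stronger, narrower INEPT peaks. That growth can outlast the growth in CP. Because it is weaker in bulk, the ratio can make the formats look different even if solid accumulates at the same pace.

Agreement between laboratories is incomplete, so the pilot should establish the local behavior. Freeze starting material, then acquire both spectra repeatedly for two days and again at five and six weeks. Use constant settings and an intensity standard, and track rotor mass for water loss. Fit the integrals without linking the signals or fixing initial CP at zero. If INEPT rises beyond session error, compare the final rotor contents with the frozen material on a peptide-resolving gel. New fragments call for another pilot with protease inhibitors and sterile technique.

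Adopt bulk for screening solid formation if the protein stays intact and the normalized CP curves agree within the roughly 10% session uncertainty. Otherwise, retain droplets.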